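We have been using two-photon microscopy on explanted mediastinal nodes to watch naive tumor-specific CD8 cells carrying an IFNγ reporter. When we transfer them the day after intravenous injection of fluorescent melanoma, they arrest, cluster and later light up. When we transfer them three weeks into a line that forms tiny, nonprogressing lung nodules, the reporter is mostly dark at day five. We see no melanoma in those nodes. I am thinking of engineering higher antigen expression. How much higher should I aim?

First find out whether antigen is limiting. A dark reporter looks the same whether a cell missed its antigen or responded and stopped short of effector function. With tiny established melanoma nodules, expect the latter, even when they never enlarge or colonize the node. Your bright movies probably owe their signal to debris from the injection, so use them only as a positive control.

Transfer dye-labeled cells at one, seven and twenty-one days, and into mice without tumors. At 24 hours, image the nodes, then dissociate them and stain for CD69. In a second cohort at five days, measure division and validate the reporter by IFNγ staining after five hours of peptide stimulation. Back up the apparent absence of melanoma with qPCR, since imaging samples only part of a node.

If CD69 and division are preserved, the cells are finding antigen, and you should investigate their differentiation. If both match tumor-free mice, raising expression becomes reasonable. Not every laboratory finds the same pattern, so run this check before building a new line.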